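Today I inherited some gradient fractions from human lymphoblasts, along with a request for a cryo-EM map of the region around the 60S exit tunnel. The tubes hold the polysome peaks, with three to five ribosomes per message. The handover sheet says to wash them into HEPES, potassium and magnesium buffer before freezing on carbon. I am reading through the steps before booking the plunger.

That wash removes sucrose, which would worry me with isolated 60S subunits, because they can clump or lose peripheral rRNA order without it. But my fractions are polysomes, so the large subunits are already paired with small ones in translating ribosomes. Such particles are normally imaged without sucrose, and I have no reason to sacrifice contrast by retaining it. I will follow the sheet, wash gently in the cold, freeze on carbon and screen the grids as I normally would.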